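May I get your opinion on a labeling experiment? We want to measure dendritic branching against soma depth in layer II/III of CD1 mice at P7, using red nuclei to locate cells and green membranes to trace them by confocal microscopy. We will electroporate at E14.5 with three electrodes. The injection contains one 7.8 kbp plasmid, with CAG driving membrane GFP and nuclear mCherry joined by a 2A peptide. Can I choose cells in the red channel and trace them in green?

The usual approach is to select cells by one color and assume that they express the other, and its flaw appears when the colors come from separate plasmids of different sizes. In embryonic mouse cortex, the smaller plasmid then labels deeper neurons in addition to the superficial ones labeled by the larger, even with a shared promoter and equal molarity. Such pairs need their sizes matched.

Your two reporters are on one plasmid and are translated from one transcript. However far that DNA travels, and however well it enters a cell or is transcribed, both reporters share the outcome. There is no size difference to separate them, so your plan is sound.

Inject the plasmid into the lateral ventricle at E14.5, set the two negative electrodes on either side of the head, and hold the positive over the target. Deliver six 50 ms pulses of 35 V at intervals of 1 s. At P7, pick neurons by their red nuclei, measure their depth from the pia, and trace their green dendrites as you proposed.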